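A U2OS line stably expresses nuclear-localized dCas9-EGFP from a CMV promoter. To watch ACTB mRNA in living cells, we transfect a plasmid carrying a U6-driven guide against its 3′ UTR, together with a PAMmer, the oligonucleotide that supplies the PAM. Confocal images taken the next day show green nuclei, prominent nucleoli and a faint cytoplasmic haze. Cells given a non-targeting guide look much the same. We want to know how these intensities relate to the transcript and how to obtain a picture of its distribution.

Begin with where the light comes from. Every dCas9 molecule fluoresces, whatever it is doing. Protein bound to the mRNA travels with it into the cytoplasm. Protein without a guide gathers in nucleoli, and some surplus leaks out of the nucleus.

Let D be total dCas9 and G the available guide. Each complex needs one guide, so the loaded fraction cannot exceed G/D. When G is far below D, specific signal is capped by G while background grows with D. Transcript abundance cannot lift that cap, which explains why one U6 cassette can leave even ACTB invisible. A different spacer would face the same cap. The procedure follows from this.

1. Raise G. Place six complete cassettes on one plasmid, each with a U6 promoter, the same spacer, a scaffold and a Pol III terminator. Include a separate mCherry marker.
2. Preserve the repeats. Use Gibson assembly with unique linkers, grow the plasmid in recombination-deficient bacteria and verify the cassette count. Retain one-copy and three-copy versions.
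3. Lower D if possible by changing to Tet-On dCas9. Begin near 1 µg/mL doxycycline, 12 hours before transfection, and adjust until cells without guide have visible nuclei and dark cytoplasm.
4. Deliver plasmid and PAMmer together, since guide alone relocates the protein only partly. Image about 24 hours later.
5. For about 100 mCherry-positive cells per condition, compute R = (mean cytoplasmic intensity − background)/(mean nuclear intensity − background).

The argument predicts that nucleoli will fade and R will climb with cassette number, exceeding copy-matched non-targeting controls. It does not identify the bound RNA, so also require smFISH colocalization, weaker signal with a PAM-proximal mismatch, and unchanged ACTB RNA and protein levels.

Guide shortage is inferred from where dCas9 sits, and six copies is not a proven optimum. Your copy-number series tests the reasoning in your own cells.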